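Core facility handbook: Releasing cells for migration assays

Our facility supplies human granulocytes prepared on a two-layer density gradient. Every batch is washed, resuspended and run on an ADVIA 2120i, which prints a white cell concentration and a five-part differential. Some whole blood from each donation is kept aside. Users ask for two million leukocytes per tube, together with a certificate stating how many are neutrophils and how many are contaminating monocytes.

Certify concentration from the analyser and purity from a method independent of peroxidase. The 2120i identifies neutrophils by their myeloperoxidase staining. Even careful separation releases some of this enzyme, and the paler neutrophils fall into the monocyte gate. A clean batch can therefore look contaminated.

1. Run the reserved blood while it is fresh and free of separation reagents. This gives valid donor values and reference plots, but cannot describe a gradient fraction.
2. Keep handling gentle, timing constant and spins few. This limits enzyme release without abolishing it.
3. Take the suspension's total from the baso channel, whose nuclear measurements are unaffected. Divide the cells required by this concentration. At ten million cells per mL, two million cells occupy 0.2 mL.
4. Leave the suspension's automated differential off the certificate, even when it carries no flags. This step matters most, because a small share of the abundant neutrophils can swamp the true monocyte count.
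5. Measure purity on a stained cytospin or by flow cytometry with lineage markers. Choose flow when users need a precise monocyte figure, since a slide count includes few of these cells.
6. Multiply each measured fraction by two million, and name the method on the certificate, so that users know what the numbers rest on.
7. Compare the batch's plots with the reference plots. A leftward neutrophil shift in the peroxidase display with a steady baso pattern points to degranulation. The baso polymorphonuclear fraction should approximate neutrophils plus eosinophils from step 5, but that channel cannot distinguish monocytes from lymphocytes.

Evidence for the shift is limited and supplies no misclassification rate, so do not apply a correction factor. Steps 5 and 7 will show how your own batches behave. Validate separately any replacement analyser that works on another principle.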